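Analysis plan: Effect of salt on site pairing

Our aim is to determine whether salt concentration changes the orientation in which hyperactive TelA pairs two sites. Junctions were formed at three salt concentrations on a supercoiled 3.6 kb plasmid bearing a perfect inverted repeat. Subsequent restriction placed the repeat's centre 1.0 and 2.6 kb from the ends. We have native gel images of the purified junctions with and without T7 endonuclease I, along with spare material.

We will first establish whether orientation is readable. Although conventional cleavage predicts 3.6, 2.0 and 5.2 kb products, these junctions will probably yield mostly single arms of 1.0 and 2.6 kb, as if cut on all four strands. Either orientation gives those arms, so missing 2.0 and 5.2 kb bands will not establish a preference.

Where arms dominate, we will record orientation as undetermined and try a time course with less nuclease, since overdigestion remains possible. We will not count on an asymmetric centre, which does not reliably restore two-arm products.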